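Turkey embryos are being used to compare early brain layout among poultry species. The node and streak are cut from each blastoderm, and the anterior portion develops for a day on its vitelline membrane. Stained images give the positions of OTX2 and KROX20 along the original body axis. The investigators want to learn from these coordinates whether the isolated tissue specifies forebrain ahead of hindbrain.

Take anterior as positive. Each domain's final position equals its cells' starting position plus their displacement. Subtracting the KROX20 position from the OTX2 position gives

D = P + M,

where D is the observed separation, P is the starting separation of those cells and M is their relative displacement. The question concerns P, but staining supplies only D.

Excision splits the neural plate. With an open slot and loose confinement, the halves advance separately, collide and turn back into the gap, carrying OTX2 cells posteriorly. Whenever M is below −P, D is negative despite normal specification.

Reading order from D therefore requires preventing that excursion:

1. Remove the gap by clearing yolk and saline and pushing the edges into contact.
2. Restrict spreading by burning a close ring of spots in the membrane around the entire explant, at about 250°C.
3. Verify contact and record the axis before incubating.

The midline can now heal and preserve orientation. Analyse CHORDIN-positive explants separately, as they contain node tissue. This remedy rests on chick examples, so check movement and burn distance by filming turkey pilots.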